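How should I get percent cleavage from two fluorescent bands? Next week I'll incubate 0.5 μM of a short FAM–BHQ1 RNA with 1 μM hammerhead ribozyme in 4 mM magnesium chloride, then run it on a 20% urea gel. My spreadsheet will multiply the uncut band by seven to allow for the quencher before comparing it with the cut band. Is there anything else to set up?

Replace that seven with a number measured on your gel. An uncut FAM–BHQ1 RNA can give more than half the signal of its product there, even though it works as a reporter in solution. At that brightness, your spreadsheet would turn 50% cleavage into roughly 20%. Dropping the multiplier errs the other way, giving roughly 60%.

Add a time course that starts at zero and continues until cleavage levels off, plus inactive-enzyme and enzyme-free controls to assign the bands. Keep loading equal, leave the gel unstained and remove background from every reading. Then use:

f = final cut intensity / initial uncut intensity

percent cleaved = 100 × cut / (cut + f × uncut)

If uncut RNA remains at the end, calculate f using the intensity the uncut band lost as the divisor. Check that cut + f × uncut is similar in every lane.

The bright uncut band is known for one 12-nucleotide probe in 1× TBE, so yours may behave differently. Put your own f in the spreadsheet.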